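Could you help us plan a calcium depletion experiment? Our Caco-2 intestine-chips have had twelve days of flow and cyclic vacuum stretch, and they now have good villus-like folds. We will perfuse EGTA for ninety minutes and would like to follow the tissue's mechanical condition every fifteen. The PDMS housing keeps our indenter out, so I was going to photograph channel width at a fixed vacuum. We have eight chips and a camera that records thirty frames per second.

Use that camera to film the chips springing back. The width under vacuum is set almost entirely by PDMS and may stay the same even as the tissue falls apart. Mature epithelium can nevertheless extend the recoil time constant from roughly 0.7 s to roughly a second.

First confirm that steady strain scales linearly with pressure. At each time point, hold about 10% stretch until it settles, release sharply and record for five seconds or longer. Do this several times. Turn widths into strains, skip any immediate jump and fit ε(t) = ε_rest + A·exp(−t/τ_c), checking the residuals. Follow untreated chips on the same schedule.

Finish with about an hour of trypsin, verify that the membranes are bare and measure again through the same tubing and valves. Report each retardation time, τ_c, against this essential baseline. As junctions open, expect it to approach the baseline while controls stay level.

Not every lab sees the effect, so check on one chip that stripping changes τ_c beyond its scatter, and image junctions in a companion chip.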